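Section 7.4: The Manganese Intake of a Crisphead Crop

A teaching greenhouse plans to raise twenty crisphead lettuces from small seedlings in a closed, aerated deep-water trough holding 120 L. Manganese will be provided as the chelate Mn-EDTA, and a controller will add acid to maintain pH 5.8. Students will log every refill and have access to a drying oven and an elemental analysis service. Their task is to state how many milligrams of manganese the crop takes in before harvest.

In closed, aerated deep-water lettuce, about half the manganese supplied is recovered in neither the plants nor the final solution, despite chelation and pH control. Crediting the crop with everything that leaves the solution therefore roughly doubles its uptake. The dependable figure comes from the plants themselves.

1. Analyze the starting, refill and final solutions for manganese and for potassium, which serves as a check on technique. Multiply each concentration by its volume.
2. Calculate depletion as the starting amount plus all additions, including any in the acid, minus the final amount.
3. Dry several entire plants at 80 °C to constant mass. Weigh and analyze young leaves, mature leaves, stems and roots separately, alongside a reference material of known content. Young leaves alone give too low an answer, since mature ones can be two to six times as concentrated in manganese.
4. Calculate uptake as the sum of dry mass (g) × concentration (mg/g) over all parts, scaled to twenty plants. The content of the small seedlings can be ignored.
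5. Compare the totals. Agreement within about 10% makes depletion a fair estimate under those conditions. If manganese alone falls short in the plants, report the tissue total and list the remainder as unaccounted for. If both elements disagree, recheck volumes and drying.

A student may ask, "So where does the stuff go? Don't we need to know that before we trust this?"

The cause has not been established. Precipitation is a possibility, but the procedure does not rely on it, because tissue analysis counts what is in the plant whatever became of the rest. A class that finds a gap could first try analyzing an acidified solution sample and an acid rinse of the trough, with no guarantee of finding it there. Since the missing share ranges from none to over half among systems, no standard correction applies. Report the tissue total, or, lacking one, present depletion as an upper bound.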